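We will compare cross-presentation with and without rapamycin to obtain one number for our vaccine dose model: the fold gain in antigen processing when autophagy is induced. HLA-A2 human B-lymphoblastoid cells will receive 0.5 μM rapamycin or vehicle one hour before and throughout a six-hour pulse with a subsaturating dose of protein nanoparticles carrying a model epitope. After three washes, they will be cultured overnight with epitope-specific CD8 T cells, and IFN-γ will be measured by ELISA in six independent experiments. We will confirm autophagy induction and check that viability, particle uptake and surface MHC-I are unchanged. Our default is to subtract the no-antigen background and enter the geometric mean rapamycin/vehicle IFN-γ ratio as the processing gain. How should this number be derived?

The required quantity is a fold change in epitope produced, whereas the measured quantity is T-cell output. The two ratios agree only if IFN-γ is proportional to displayed epitope and the T cells respond equally in both arms.

Unchanged viability, uptake and surface MHC-I would exclude three alternative explanations, but establish neither condition. T-cell responses are typically sigmoidal, so even at a subsaturating dose, doubling the epitope need not double IFN-γ. A titration of the minimal peptide, which needs no processing, can convert the response into peptide equivalents.

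One shared curve would suffice if washing confined the treatment to the presenting cells. Rapamycin, however, is lipophilic, accumulates in cells and can escape during overnight culture. It acts on T cells at around nanomolar concentrations, some 500-fold below the loading dose, and three washes mainly clear the medium. Persistent mTOR inhibition could also alter costimulation by the presenting cells. Either effect could change IFN-γ at a fixed epitope level, and subtracting the no-antigen background would not correct it.

Each arm therefore needs its own curve. In every experiment, cells without nanoparticles should receive identical rapamycin or vehicle exposure, a peptide titration before the same washes, and the same coculture. Each nanoparticle response is then interpolated on its matching curve, with background fitted as the baseline and the response lying within the rising portion. The gain for that experiment is the rapamycin peptide equivalent divided by the vehicle peptide equivalent. Because rapamycin also affects translation and other pathways, this estimates the drug's effect on epitope delivery, even when autophagy induction is confirmed.

The number to enter is the geometric mean of the six peptide-equivalent ratios, with a confidence interval calculated on the log scale, labeled as the rapamycin-induced gain in cross-presentation.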